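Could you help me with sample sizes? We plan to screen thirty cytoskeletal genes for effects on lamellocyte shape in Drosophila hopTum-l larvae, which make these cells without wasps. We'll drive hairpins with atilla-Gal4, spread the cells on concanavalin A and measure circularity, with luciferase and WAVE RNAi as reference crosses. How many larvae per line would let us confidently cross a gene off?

Before counting larvae, look at the timing: your silencing begins only as the cell you want is forming. RNAi cuts the supply of a protein but leaves existing molecules alone, so a late start probably lets a cell keep working on its reserves. More replicates won't remove that bias.

Here atilla-Gal4 switches on during differentiation, and it is fairly weak, so you could cross off genes that matter. Nor would your WAVE cross warn you. In wasp-induced lamellocytes, losing WAVE or Arp2/3 leaves the shape normal, so that control would probably look the same whether silencing worked or not.

I would switch to Tep4-Gal4 (Bloomington 76750). Although known as a progenitor driver, it is also active in wasp-induced lamellocytes, drives a reporter there more strongly than atilla-Gal4, and depletes protein while sparing neighbouring plasmatocytes.

Your mutant may behave differently, so run a pilot. Cross both drivers to the same nuclear reporter and compare background-normalized intensity in lamellocytes. Replace WAVE with frl, Rac2 or Cdc42 RNAi, which should give stellate cells, and check that Frl staining largely disappears from lamellocytes. Then set your sample size from the variation between larvae in that pilot, use two hairpins per gene, and stain for the target where possible before crossing it off.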